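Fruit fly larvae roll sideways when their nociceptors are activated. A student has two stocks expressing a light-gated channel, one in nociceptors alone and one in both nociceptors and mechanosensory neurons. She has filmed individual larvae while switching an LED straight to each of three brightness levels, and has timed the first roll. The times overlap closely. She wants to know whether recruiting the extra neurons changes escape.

A latency reflects both the circuit and the input's time course. Sudden light pushes neurons past threshold together. With I(t) = Imax × t/T, a neuron with threshold θ instead starts near Tθ/Imax, ignoring adaptation. Recruitment therefore spreads out, allowing interactions that could delay escape or make it erratic.

Accordingly, give both stocks pulses and one shared slow ramp, repeated at least seven times per larva. Compare per-larva medians for delay and SD/mean for inconsistency, censoring nonresponses. This mechanism is unproven, so check whether ramps actually separate the stocks.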